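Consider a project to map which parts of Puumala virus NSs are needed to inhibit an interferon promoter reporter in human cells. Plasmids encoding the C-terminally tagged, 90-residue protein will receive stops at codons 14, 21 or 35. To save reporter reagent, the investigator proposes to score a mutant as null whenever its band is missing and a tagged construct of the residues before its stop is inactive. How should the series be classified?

Put every exact stop allele into the reporter assay beside a nearly identical allele that makes no product. A stop at codon 2 serves, once a blot has been checked for proteins from downstream starts. Leave each test allele's downstream sequence in place and its peptide unfused. Include wild type and empty vector on the plate, and repeat the experiment independently.

The proposed shortcut misclassifies the codon 21 allele. It yields no tagged bands, and its first 20 residues are inactive with a C-terminal tag, but it inhibits the reporter at least as well as wild type. If the leftover peptide is what inhibits, a blot for the distant tag is simply watching the wrong molecule. Nor can one position stand for another: a stop at codon 14 loses inhibition, and neither outcome predicts codon 35.

Any allele that inhibits more than the codon 2 control is active, regardless of its tagged fragment, which should always have an untagged counterpart. Enter all three mutants as truncations, and reclassify as null only those that match the control in your cells.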